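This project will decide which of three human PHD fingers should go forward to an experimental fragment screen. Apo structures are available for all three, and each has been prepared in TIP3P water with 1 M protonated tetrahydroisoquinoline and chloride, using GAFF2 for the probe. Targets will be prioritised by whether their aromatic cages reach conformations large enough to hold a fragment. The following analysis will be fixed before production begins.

Targets will be ranked only after probe dispersal has been verified. Aromatic cations can stack despite their charge, and the resulting shortage of free probe could make a tractable cage appear shut.

We will first calculate cluster sizes and ring-centre radial distribution functions from uncorrected pilots. Persistent stacks with a strong 3.5–6 Å peak will trigger the same correction in all three systems.

Each probe will then receive an uncharged dummy at its aromatic centroid. Dummies will interact solely with one another, through a Lennard-Jones term with ε = 0.0001 kcal/mol and Rmin = 12 Å (Rmin/2 = 6 Å in Amber). All cross terms will be explicitly zeroed.

Because these values come from limited experience with isoindoline, acceptance will require loss of the peak and a plateau near one. Frames preceding mixing will be excluded.

Ranking will use cage volumes and cross-cage distances from all side-chain clusters, including minor ones, alongside separate pyrimidine runs. The report will note that the correction can hide conformations requiring several bound probes.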